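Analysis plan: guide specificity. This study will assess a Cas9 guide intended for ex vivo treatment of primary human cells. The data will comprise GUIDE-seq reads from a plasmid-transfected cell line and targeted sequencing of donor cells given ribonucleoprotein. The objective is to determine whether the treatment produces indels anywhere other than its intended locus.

The analysis set will be the union of GUIDE-seq hits and genome-wide homology predictions, including candidates unedited in the line. The hits alone could falsely clear the guide, because in CD34+ cells they can all be negative while purely predicted sites are edited.

Every locus will be deep-sequenced in replicate in the therapeutic cell type under treatment conditions. Editing will mean a reproducible excess over the same donor's mock sample. A negative panel will be reported with its sites, nuclease and detection limit. Any off-target positive will trigger retesting of the panel and target with high-fidelity Cas9.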